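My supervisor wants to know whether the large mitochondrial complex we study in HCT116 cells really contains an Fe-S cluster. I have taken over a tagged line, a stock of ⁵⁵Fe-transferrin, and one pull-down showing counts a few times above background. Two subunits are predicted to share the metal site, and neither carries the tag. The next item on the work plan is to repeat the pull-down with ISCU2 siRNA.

Resin counts come from cluster iron plus whatever stray iron co-purifies. ISCU2 depletion lowers the first but overloads mitochondria with iron, so the sum may rise even with a real cluster. I will knock down the two ligating subunits instead. After confirming unchanged lysate ⁵⁵Fe per milligram and blotting for bait and partners, I will see whether resin counts per milligram of input approach those of an unrelated tagged mitochondrial protein. Reports of the rise are mixed, so I will check lysate and control-resin counts in a small ISCU2 pilot.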